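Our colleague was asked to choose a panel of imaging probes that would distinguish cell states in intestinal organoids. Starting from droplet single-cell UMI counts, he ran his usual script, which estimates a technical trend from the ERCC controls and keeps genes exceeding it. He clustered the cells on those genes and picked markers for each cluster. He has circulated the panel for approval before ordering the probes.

**Review.** Hold the order until the gene filter is redone. Spike-ins may be considerably noisier in droplets than cellular transcripts, so their trend can eliminate abundant, informative genes. States defined by those genes may then merge and receive no probe.

Replace the trend with a calculated Poisson expectation, since refitting to organoid genes would count biology as noise. With ERCCs removed, let N_i be each cell's total, k_i a gene's count and n the number of cells. Obtain M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1) from unlogged values. Technical sampling gives V/M near 1. Set a false discovery threshold using repeated draws from Poisson(N_i × M), and prefer genes comfortably beyond 1 + 0.01 times their mean count. Then recluster and choose markers again.

This baseline has not held equally well in every lab. Check that faint genes, and ideally an RNA-only control, sit along V = M. Pilot the new probes too, because inconsistent lysis can mimic expression differences.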